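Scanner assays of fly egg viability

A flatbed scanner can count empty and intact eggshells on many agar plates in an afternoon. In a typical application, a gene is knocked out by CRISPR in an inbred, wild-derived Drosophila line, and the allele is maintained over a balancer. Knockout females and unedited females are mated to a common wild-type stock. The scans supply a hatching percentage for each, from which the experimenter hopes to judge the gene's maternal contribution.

Intact shells accumulate whenever development fails, and inbreeding alone can cause many early failures. Equal percentages may thus hide a knockout's separate defect. Include balancer sisters as a second control, remembering that alone they can overstate the effect. Stage timed, DAPI-stained embryos from all three groups, and let the controls reveal where background arrest occurs. Compare mitotic cycles before and after removing that class from every genotype, reporting both analyses. An effect is supported when the controls converge and the knockout differs from each. Defects sharing a stage need outcrossing or rescue.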